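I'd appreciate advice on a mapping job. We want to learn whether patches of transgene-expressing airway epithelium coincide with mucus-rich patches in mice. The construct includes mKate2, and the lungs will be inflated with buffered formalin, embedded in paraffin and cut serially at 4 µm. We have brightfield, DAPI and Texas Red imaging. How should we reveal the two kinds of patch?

Your tissue starts with a readable marker, and the method depends on whether you assume that processing removes it. People often give up on a signal too early, because the bit being detected can be surprisingly durable. Antibodies to certain lipid-borne sugars even give bands on protein blots, probably because similar sugars ride through the procedure attached to proteins.

If you wrote off your reporter and stained mucin with Alexa Fluor 594, both would shine through the Texas Red filters. The mucin area would be inflated, and expressing patches would seem mucus-rich automatically.

mKate2's own fluorescence can survive formalin, paraffin and dewaxing, so try viewing it directly. Rehydrate one section and mount it with DAPI, skipping retrieval and antibodies. Image it beside identically treated reporter-negative lung at the same settings, looking for extra signal filling epithelial cells. Then stain the adjacent section with periodic acid-Schiff, and align the two images to compare patches.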